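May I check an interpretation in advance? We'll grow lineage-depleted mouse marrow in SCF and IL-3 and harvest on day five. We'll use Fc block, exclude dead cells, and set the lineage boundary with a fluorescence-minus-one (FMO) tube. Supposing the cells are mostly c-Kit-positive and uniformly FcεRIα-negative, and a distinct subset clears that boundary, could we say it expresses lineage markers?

An omission control always makes me ask whether the reagent could give a signal without doing its specific job. In ubiquitin-tagging reactions, for instance, a carrier protein can be needed for product even though it carries nothing. The equivalent in marrow cultures is nonspecific antibody binding by mast cells, which pushes them dimly past an FMO gate.

That takes mast cells, though, and they build up from around the second week. Your day-five, FcεRIα-negative culture would lack them, which is just where an FMO is expected to serve. So yes, call the subset lineage-positive. Keep your staining and boundary, and report it as a percentage of live cells.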